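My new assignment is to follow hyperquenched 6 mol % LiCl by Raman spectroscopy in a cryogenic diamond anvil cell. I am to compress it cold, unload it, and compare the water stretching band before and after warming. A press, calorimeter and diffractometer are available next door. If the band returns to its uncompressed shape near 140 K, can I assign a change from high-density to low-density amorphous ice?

Above all, I need first calorimetry scans of this glass and water, identically pressure-annealed, to look for a separate glass transition near 120 K. My spectra give only end states, and hyperquenched 5.8 mol % LiCl changes structure substantially while apparently just relaxing. I can't assume mine matches that specific case, especially as labs' results disagree. Nor would a large 140 K rescan transition suffice. I'll add diffraction during warming. If the halo drifts and water alone keeps the lower transition, I'll assign the spectral change to probable relaxation.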